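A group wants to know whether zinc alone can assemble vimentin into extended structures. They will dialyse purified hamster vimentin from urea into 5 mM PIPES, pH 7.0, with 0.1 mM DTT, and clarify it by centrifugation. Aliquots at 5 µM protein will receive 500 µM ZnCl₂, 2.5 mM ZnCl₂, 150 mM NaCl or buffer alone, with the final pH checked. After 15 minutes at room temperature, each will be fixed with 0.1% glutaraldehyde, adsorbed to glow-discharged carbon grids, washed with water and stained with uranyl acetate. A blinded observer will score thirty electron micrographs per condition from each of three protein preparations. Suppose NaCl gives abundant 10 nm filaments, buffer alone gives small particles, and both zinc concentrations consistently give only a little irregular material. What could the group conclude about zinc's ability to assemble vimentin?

Abundant filaments in NaCl tell me that the protein refolded well and that ordinary filaments survive this grid preparation. Zinc should have been available, since PIPES binds it weakly and 0.1 mM DTT could take up only a fraction of even the lower dose. The pH was checked, and blinded scoring across three preparations makes chance or observer bias an unlikely explanation.

But where did the protein go? Every aliquot began with 5 µM vimentin. If zinc had done nothing, I would expect the small particles seen in buffer, and if it had made only shapeless aggregates that reached the grid, I would expect plenty of them. Finding just a little material suggests that most of the zinc-treated protein was never imaged.

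Negative staining shows only what adsorbs to the carbon and stays through washing. Vimentin is negatively charged, and divalent ions can bridge its subunits and draw filaments together. At a hundred or more zinc ions per monomer, it could form large bundles or networks that settle in the tube, attach poorly or leave with the wash. The dispersed filaments made in NaCl do not test recovery of anything like that. Glutaraldehyde may hold such structures together, but it cannot ensure that they land on the grid. Extensive assembly and amorphous precipitation could thus both leave a few irregular scraps, and the same loss would recur in every preparation.

Those possibilities can be separated without relying on adsorption. Spinning unfixed reactions and running the pellet and supernatant on a gel would locate the protein, while light microscopy of the unwashed solution would show whether any large material is fibrous or clumped.

My reading is that no ordinary filaments were recovered after fifteen minutes in zinc, and that its ability to build extended structures remains unresolved. I think it likely that zinc made something large, though I cannot tell its shape, so I would make those two checks before reporting a negative result.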